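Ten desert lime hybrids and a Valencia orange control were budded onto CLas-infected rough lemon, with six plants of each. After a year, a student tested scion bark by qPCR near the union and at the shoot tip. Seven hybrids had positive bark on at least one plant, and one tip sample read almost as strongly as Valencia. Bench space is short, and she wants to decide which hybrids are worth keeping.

Calling those seven hybrids susceptible could throw away resistant material. The DNA in their bark is the sum of what was produced there and what arrived from below. The rough lemon probably supplies bacteria continuously, and qPCR counts dead cells too. This contribution can reach the tip and occasionally rival a susceptible plant's signal, so neither higher sampling nor a stricter cutoff removes it. The verdict must therefore come from other tests, each also run on Valencia.

A negative means something only after a real challenge, so first confirm every rootstock's infection. Start with Ct up to 34 as positive, 34–36 as suspect, and above 36 as negative. Stricter limits would reject infected stocks.

A susceptible scion develops leaf infection, so test midribs and young flush separately from stems, repeatedly, ideally for two years. Meanwhile, the seven remain unresolved.

Infectious bacteria should pass to a new host, so graft two 3–5 cm pieces of apical budwood onto healthy sweet orange, testing part of each by qPCR. Bark patches often fail. Tip-prune recipients at three months and test their leaves at 12 and 24 months.

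Separation stops import, so where practical, root cuttings and test their leaves after ten months. Take them early, since a declining stock can kill even a resistant scion. Failed grafts and cuttings are missing data.

Regrowth draws bacteria upward, so finish by cutting each scion to 5 cm above the union and testing new leaves after 30 days. This takes no extra bench space.

Discard hybrids with reproducible leaf infection or transmission comparable to Valencia. Keep those whose leaves, regrowth, and recipients stay negative while Valencia's turn positive. If their tips remain positive, report them as apparently resistant, with bacterial DNA in stems, and keep retesting. The supporting evidence is narrow, low-level infection remains possible, and field resistance needs its own test.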